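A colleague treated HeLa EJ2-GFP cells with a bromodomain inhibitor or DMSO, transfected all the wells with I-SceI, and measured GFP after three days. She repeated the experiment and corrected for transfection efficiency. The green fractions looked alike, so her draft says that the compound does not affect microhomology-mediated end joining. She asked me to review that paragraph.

No sample received the inhibitor without I-SceI. A drug can raise reporter fluorescence independently of the nuclease, filling in the signal lost through inhibited repair, however often the experiment is repeated. This may be uncommon, but she should check by comparing inhibitor and DMSO without nuclease at the same dose for three days. Unchanged background would support her reading. If it rises appreciably relative to the induced signal, she should call the result confounded and remeasure with pre-cut, non-replicating plasmids, normalized to a transfection marker and to intact plasmids under each treatment.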